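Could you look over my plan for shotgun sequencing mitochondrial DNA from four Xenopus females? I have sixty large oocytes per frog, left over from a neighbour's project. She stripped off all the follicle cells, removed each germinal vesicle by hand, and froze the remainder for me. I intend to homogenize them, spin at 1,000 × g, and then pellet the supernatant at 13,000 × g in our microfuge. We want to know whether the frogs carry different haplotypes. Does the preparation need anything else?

Your neighbour has already removed the nuclei. The germinal vesicle is the oocyte's nucleus, and the follicle cells were the other source of nuclear DNA, so your two spins are appropriate.

More is needed when nuclear material stays suspended after clearing. That happens in moth thorax, where a following 6,000 × g pellet is no richer in mitochondrial DNA than the tissue itself. The remedy there is to discard a tuned intermediate pellet before collecting at 13,000 × g. With your material, doing so would just sacrifice mitochondria.

Here is how I would proceed.

1. Thaw each frog's oocytes on ice. Keep the females separate and clean the homogenizer between them, since carryover would mix their haplotypes.
2. Homogenize each batch gently in 1 mL of chilled buffer containing 10 mM Tris-HCl at pH 7.8, 0.32 M sucrose and 1 mM EDTA.
3. Centrifuge at 1,000 × g for 10 minutes at 4 °C to bring down most of the yolk and coarse debris.
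4. Draw off the supernatant from beneath the floating lipid and put it in a fresh tube. If you pick up much yolk, repeat the same gentle spin.
5. Centrifuge at 13,000 × g for 10 minutes at 4 °C and retain the pellet.
6. Extract its DNA with proteinase K and a cleanup column. Include RNase, because oocytes are very rich in RNA.
7. Quantify with a fluorescent DNA dye, choose a library kit suited to the yield, and give each female her own index.
8. Sequence the libraries, map the reads to your species' mitochondrial reference, and confirm coverage around the whole molecule.

You can then call a consensus for each frog and compare the four at well-covered positions.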